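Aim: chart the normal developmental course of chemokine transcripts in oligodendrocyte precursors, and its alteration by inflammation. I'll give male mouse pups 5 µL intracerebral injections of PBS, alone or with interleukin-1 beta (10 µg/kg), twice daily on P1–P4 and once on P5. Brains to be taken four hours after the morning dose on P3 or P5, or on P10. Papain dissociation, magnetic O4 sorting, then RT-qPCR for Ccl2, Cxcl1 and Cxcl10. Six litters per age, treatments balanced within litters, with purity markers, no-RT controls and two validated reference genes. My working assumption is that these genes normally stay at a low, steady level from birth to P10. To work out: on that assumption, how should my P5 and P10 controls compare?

Let's draw the timeline for a control pup. By P5 we have put a needle and 5 µL of fluid into its brain nine times, most recently four hours before collection. A P10 control has had the same nine injections, followed by five days of recovery. So age and time since injury change together.

Could that matter for these genes? Handling or a peripheral saline injection might do little, but here we are repeatedly wounding the tissue we collect. Damaged cells and microglia release IL-1 and TNF, and Ccl2, Cxcl1 and Cxcl10 respond within hours, including in oligodendrocyte precursors. Sampling distant tissue dilutes the response, but the baseline is low. For illustration, if just 5% of sorted cells rose a hundredfold, we would see about a sixfold increase overall. By P10, much of that acute response should have subsided.

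We might also induce transcripts during papain digestion or carry over a few microglia. However, digestion is shared across ages and our purity markers help check carryover, so these are lesser concerns. Neither those markers nor the reference genes can distinguish a real wound response from development.

So even with flat normal expression, we should expect P5 controls to be higher than P10 controls, plausibly severalfold, with P3 also elevated. That would mimic developmental downregulation. To chart the normal course, we need uninjected littermates at every age, processed identically. We should keep PBS as the vehicle comparison, remembering that it shows what IL-1 beta adds in an already injured brain.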